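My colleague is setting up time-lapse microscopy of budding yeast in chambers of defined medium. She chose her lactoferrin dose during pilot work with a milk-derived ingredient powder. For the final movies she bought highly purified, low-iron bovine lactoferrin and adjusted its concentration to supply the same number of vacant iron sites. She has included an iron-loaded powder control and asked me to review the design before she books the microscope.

The pilot dose cannot safely be transferred this way. If the powder is rich in fragments and the replacement is mostly intact, she may need around 16 times as much, despite the replacement's low iron. Continued budding could simply reflect underdosing.

She should first run both materials on SDS-PAGE at about 2 and 100 μg per lane, confirming minor fragments by MALDI-TOF. Next she should image six preparations: each source as supplied, depleted and loaded. Depletion takes a day of dialysis against pH 3 citrate and another against water. Loading takes ferric nitrilotriacetate at two irons per protein, followed by dialysis. After remeasuring protein and iron, she should titrate up to roughly 1,024 μg/ml. The depleted pair reveals the source effect, and each trio reveals the iron effect.

Her present control cannot separate these. Iron may abolish inhibition partly by protecting lactoferrin from cleavage, and activity remaining after dialysis could come from retained fragments. Evidence for the fragment explanation is only correlational, but a controlled digest of her pure protein would test it.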